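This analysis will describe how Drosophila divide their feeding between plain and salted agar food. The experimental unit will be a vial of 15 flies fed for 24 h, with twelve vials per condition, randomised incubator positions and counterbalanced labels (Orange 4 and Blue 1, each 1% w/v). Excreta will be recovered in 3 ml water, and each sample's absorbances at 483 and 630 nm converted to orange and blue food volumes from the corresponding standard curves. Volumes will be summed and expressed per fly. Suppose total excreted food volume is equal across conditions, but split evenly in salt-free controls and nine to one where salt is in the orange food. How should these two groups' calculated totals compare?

Each calculated total is the sum of two dye estimates, so it is independent of the split provided that each dye is measured proportionally and without much contribution from the other.

The first consideration is spectral overlap. Orange 4 absorbs essentially nothing at 630 nm, while 483 nm lies in the trough between Blue 1's main band and its small violet band. Allowing for blue being the stronger absorber, a volume of blue food might register as very roughly 1 to 3% of that volume of orange. At 3%, a true total of 100 would read as 101.5 with an even split and 102.7 with 90% blue, a difference of about 1%. Producing a 10% difference would require blue to register as nearly 30% of its volume in orange, which is implausible for these spectra. Both dyes are anionic and dilute in the extract, so appreciable interaction between them is also unlikely.

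The second consideration is the instrument's range. If each fly excretes roughly 0.3 µl of food, the extract contains about 15 mg/l of dye. At 90% blue, this could give an absorbance near 2 in a 1 cm cell, where some instruments begin to under-read. That would matter only if readings were extrapolated beyond the linear standards, and ordinary dilution or a shorter light path deals with it.

The two groups' calculated totals should therefore be essentially equal. For a total of V per fly, controls will give about 0.5V of each colour, and the salt group, assuming the salt is avoided, about 0.9V blue and 0.1V orange. Any difference from overlap should be around a percent or less, and the reversed labels should give practically the same total.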